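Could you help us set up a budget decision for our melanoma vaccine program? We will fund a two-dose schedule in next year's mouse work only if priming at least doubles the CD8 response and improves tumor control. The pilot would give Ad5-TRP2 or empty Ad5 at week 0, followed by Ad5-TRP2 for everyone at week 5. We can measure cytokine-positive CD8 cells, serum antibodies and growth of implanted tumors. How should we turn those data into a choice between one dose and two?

Add a group that gets buffer first, because that represents the one-dose schedule you would actually use. In mice, earlier Ad5 usually cuts or eliminates CD8 and antibody responses to an antigen that Ad5 later encodes. Your present ratio could clear the twofold bar simply through a depressed denominator, and you would pay for a dose that adds little.

1. Randomize mice to vaccine then vaccine (A), buffer then vaccine (B), empty Ad5 then vaccine (C), and buffer twice (D). Give A, B and C the same lot and dose at week 5.
2. Measure CD8 cells and antibodies at week 7 and again at the endpoint. Implant tumors on a common date and judge protection against D.
3. Take group means of the log-transformed CD8 responses. A−B is the whole gain from priming, and back-transforming it gives the ratio for your funding rule. It consists of C−B, the vector's effect, plus A−C, the antigen's contribution.
4. Estimate C−B with a confidence interval and a two-sided test, separately for CD8 cells, antibodies and protection. You need your own estimates because results differ between labs. Even the direction can change: binding antibodies to Friend virus antigens rise after prior Ad5 in CB6F1 mice, for unknown reasons.
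5. Where C does worse than B, your original comparison exaggerates the gain. Where C does better, it undersells it. A tight interval around zero, with responses above the detection limit, indicates little bias for that measurement alone.
6. Apply both funding criteria to A versus B, using the intervals to judge whether the pilot is precise enough to decide.

Fund two doses if A doubles B's CD8 response and controls tumors better than B. If A clears the bar only against C, budget for one.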